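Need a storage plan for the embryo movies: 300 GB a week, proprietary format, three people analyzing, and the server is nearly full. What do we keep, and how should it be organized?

Keep every usable original in its native format, with only active projects on the server and the rest in an archive. You generate about 15 TB a year, so ask your institution for roughly 50 TB to cover three years, plus an independent backup. Failing that, buy a RAID 6 NAS and back it up off site. Cold cloud storage suits that second copy, though retrieval costs extra.

- Keep raw movies, acquisition notes, scripts, ROIs, manual annotations and results for your funder's retention period, often five to ten years.
- Delete test runs, technical failures, duplicates and exports you can regenerate. Keep movies excluded for biological reasons, and record why.
- Give each project a read-only raw folder, with sessions named by date, strain and condition, and one analysis folder per person. Everyone reads the same originals.
- Maintain one shared index listing each movie's ID, condition, quality and location.
- Convert to losslessly compressed OME-TIFF or OME-Zarr when sharing or publishing. Fiji's Bio-Formats reads most native files, so routine conversion wastes space.

This week, free up room by archiving finished projects, verifying checksums and opening a few files from both copies before deleting anything. Then automate nightly backups and archive quarterly. Cropping to the embryo during acquisition is often the easiest way to slow the growth.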